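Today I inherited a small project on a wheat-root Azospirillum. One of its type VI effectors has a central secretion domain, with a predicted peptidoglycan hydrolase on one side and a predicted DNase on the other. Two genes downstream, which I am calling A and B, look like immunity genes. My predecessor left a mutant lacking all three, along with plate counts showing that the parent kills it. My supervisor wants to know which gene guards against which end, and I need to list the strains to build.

It is tempting just to put A or B back into that mutant. But deleting immunity does not guarantee susceptibility. If Azospirillum tolerates the hydrolase anyway, I would get tidy results showing one active end and one useful gene, and miss a whole pair. The evidence for this comes from very few effectors, but I can check by planning for two prey species.

I'll start by testing whether laboratory E. coli is susceptible, expressing each domain in it separately. The hydrolase needs a periplasmic signal peptide, and the secretion domain alone is my control. This says nothing about delivery yet.

The biggest job is the attacker, whose other effectors would kill foreign prey regardless of A or B. Comparing wild-type and secretion-deficient secretomes should reveal them, including any encoded far from the secretion cluster. I'll delete them all, plus mine, leaving immunity and structural genes intact. The strain must secrete Hcp and kill no more than a secretion-deficient mutant. Leftover killing sends me looking for another effector, while impaired secretion means switching to catalytic inactivation.

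That background receives an empty vector, the full effector, or either single-ended truncation retaining the entire secretion domain. I'll include a secretion-deficient control, check secretion of every construct, and confirm that the full effector restores killing.

I need eight prey strains, namely E. coli and the deleted Azospirillum, each with an empty vector, A, B, or both. I'll mix four attackers per prey cell, incubate for four hours on agar, and adjust until full effector and empty vector separate clearly. Log counts get compared within species.

A pair is assigned when one gene, but not the other, blocks a truncation. Prey susceptible to both ends should need both genes against the full effector. Killing of E. coli alone means prey-dependent activity. If an end kills neither, I'll try other species or conditions before calling it inactive.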